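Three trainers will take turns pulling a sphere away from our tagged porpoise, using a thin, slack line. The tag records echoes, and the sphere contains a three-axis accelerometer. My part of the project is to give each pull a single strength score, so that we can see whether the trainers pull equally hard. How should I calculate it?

With a loose tether, a sensor can stir before the animal has anything to perceive. Tightening and rotation barely alter a sphere's echo, so a porpoise probably misses them, and a latency counted from acceleration onset can be about 100 ms too long. That error, though, requires treating onset as the moment of perception. Your score concerns how vigorously the target moves, which is just what an accelerometer measures.

Use it directly. Remove gravity, find the first transient, and compute root-mean-square acceleration over the next 500 ms. Apply the same window to every pull, and compare the three trainers' scores.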